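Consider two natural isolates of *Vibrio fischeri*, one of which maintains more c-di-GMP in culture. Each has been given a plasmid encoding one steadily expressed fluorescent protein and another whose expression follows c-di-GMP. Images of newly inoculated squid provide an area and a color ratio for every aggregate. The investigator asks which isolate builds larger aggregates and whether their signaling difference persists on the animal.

Measure size in separate squid using isolates labeled only with constitutive GFP, and accept sensor ratios only where morphology matches that reference.

To see why, let A be an isolate's typical area with the plain label. With the sensor, its area is kA, where k represents the sensor's effect on aggregation. Comparing the isolates gives:

observed size ratio = (k₁/k₂) × (A₁/A₂).

The sensor's effect cancels only if k₁ = k₂. Sharing a plasmid does not ensure this, because the isolate with more c-di-GMP expresses more reporter. If its k is small enough, the ranking reverses. Both channels view the same altered cells, so switching channels cannot remove k, and culture cannot reveal its value in the host.

GFP animals, matched for dose and time, supply A directly. Where area, number and compactness agree between versions, k is near one, and relative c-di-GMP is (responsive − background)/(constitutive − background). Otherwise, that ratio describes disturbed cells, and the host level remains undetermined. Evidence is too sparse to predict k, so check both isolates, brighter one first.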